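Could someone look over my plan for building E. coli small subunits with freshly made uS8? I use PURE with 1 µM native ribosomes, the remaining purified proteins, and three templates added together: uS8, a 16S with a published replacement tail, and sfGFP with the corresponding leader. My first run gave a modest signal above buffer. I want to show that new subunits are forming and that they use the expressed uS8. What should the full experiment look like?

Your reporter shares a tube with 1 µM native ribosomes, which are more active than subunits built from unmodified parts. Even slight reading by them could explain your signal, and a buffer blank cannot reveal it. Leak from published orthogonal Shine–Dalgarno (SD) sequences runs from undetectable to about 10% in different labs, for unknown reasons, so step 1 matters most.

1. Test your reporter and a normal-SD version against native and engineered subunits separately, including a blank without 16S. Leak is native output from your reporter divided by native output from the normal one. Discrimination is matched-subunit output divided by native output, both from your reporter.

2. If it leaks, one option is to use the pyrimidine-rich complement of the standard strong SD and complement the anti-SD too. Check antiparallel pairing and preserve start-codon spacing. The reporter then resembles the native anti-SD and should pair poorly with it. These subunits read other messages as well, which is acceptable for detecting assembly.

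3. Retest with your own leader and native ribosomes. Leak can drop to background, about 2%, but the evidence is narrow, and some cytosine-rich sites translate well. Choose by low leak and high discrimination, since brighter pairs may discriminate worse.

4. Leave a normal SD on uS8 so that native ribosomes make it.

5. Cut native 30S to 0.03 µM, with 0.3 µM 50S and 0.5 µM of each supplied protein. Include purified bS1, on which the complemented pair depends strongly. Use templates at 20 nM for 16S, 2 nM for sfGFP and 4 nM for uS8.

6. Express uS8 for two hours before starting rRNA transcription. It binds early, and late uS8 yields almost no active subunits.

7. Follow fluorescence for four hours at 37 °C. Omitting the 16S template from the complete mixture should give background.

8. Compare reactions with and without the uS8 template, remembering that an extra template can lower output through competition. If you move on to other proteins, some will be dispensable.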